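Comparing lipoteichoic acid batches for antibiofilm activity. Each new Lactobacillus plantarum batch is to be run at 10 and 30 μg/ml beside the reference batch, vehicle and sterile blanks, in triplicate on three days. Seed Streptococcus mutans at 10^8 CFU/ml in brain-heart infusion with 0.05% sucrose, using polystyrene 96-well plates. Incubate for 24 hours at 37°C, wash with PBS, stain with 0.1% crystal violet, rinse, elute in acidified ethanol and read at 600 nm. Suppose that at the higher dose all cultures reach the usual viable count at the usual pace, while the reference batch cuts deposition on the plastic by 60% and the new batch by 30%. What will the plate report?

Crystal violet reports whatever stainable material survives washing, so I first wonder whether a weaker signal could just mean fewer bacteria. That would require the lipoteichoic acid to kill cells or slow them substantially. Here both growth rate and viable count are normal at the higher dose, so I can dismiss it.

Next I consider what else the lipoteichoic acid does. It is an anionic amphiphile, so it could stick to polystyrene or cells and bind the cationic dye, hiding some inhibition. A 200 μl well holds about 6 μg, but most should leave with the medium and PBS. An adsorbed layer would be a few tenths of a microgram at most, roughly, and the peptides in brain-heart infusion compete for that surface. Against tens of micrograms of cells and matrix, as a rough estimate, that is small, especially as the bacteria already carry plenty of their own anionic polymers. Erasing the gap between batches would take extra staining equal to 30% of the whole vehicle biofilm, and only in the reference wells, which I find implausible.

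Then I look at the handling. Could washing strip treated films preferentially? The sucrose is low, but it still supports glucan-mediated attachment, and ordinary gentle rinsing should mainly remove loose cells, which is its job. Acidified ethanol releases the dye, and 600 nm lies near its absorption peak. The vehicle controls share these steps and the blanks remove background staining of the plastic, so I see no reason for a large distortion, with dark eluates diluted into the reader's range as usual.

I expect the plate to report the real difference. At 30 μg/ml, blank-corrected absorbance should be about 40% of vehicle for the reference and about 70% for the new batch. The new batch gives about half the inhibition at that dose, although that need not mean half the potency by concentration.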